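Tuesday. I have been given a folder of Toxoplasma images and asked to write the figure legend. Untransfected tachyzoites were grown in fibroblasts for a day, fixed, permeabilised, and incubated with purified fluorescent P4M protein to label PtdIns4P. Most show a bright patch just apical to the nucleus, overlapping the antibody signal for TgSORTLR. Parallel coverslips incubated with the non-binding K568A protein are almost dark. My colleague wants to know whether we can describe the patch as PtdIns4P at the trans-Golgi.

Could P4M have made this patch? That happens when living parasites express a lot of a tight-binding probe. Dense granule cargo collects in an apical cluster of small vesicles, probably because the lipid is tied up and maturation stalls. The result resembles a Golgi, and I would need dimmer or weaker probes and a cargo comparison with probe-free cells to sort it out.

These parasites, though, were untransfected and already fixed when they first met P4M. Their membrane traffic had stopped, so the probe had no opportunity to build a compartment. There is no reason to make an expression series or measure secretion.

I can treat this as ordinary colocalisation. I will subtract background, check for saturation and bleed-through, and measure overlap with TgSORTLR within individual parasites. The dark mutant coverslips support staining that depends on lipid binding.

The legend will say that PtdIns4P is detected at the TgSORTLR-positive trans-Golgi. I will include the fixation and permeabilisation conditions, as I would for any lipid stain.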